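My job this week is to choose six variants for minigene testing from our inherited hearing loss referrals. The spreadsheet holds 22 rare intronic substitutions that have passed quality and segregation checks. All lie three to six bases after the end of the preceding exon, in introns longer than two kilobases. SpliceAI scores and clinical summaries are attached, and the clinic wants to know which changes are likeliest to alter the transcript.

Before I trust a ranking, I should ask whether these are variants the predictor tends to miss. SpliceAI can give a damaging branchpoint change a modest score or zero, which no relaxed cutoff fully repairs. If I had candidates within roughly 100 nucleotides upstream of an acceptor, I would select them separately by overlap with mapped branchpoints. I would also look for new acceptor dinucleotides between the branchpoint and the natural acceptor.

But all 22 sit at positions +3 to +6, within the donor site, and the acceptor end of each intron is about two kilobases away or more. A branchpoint search has nothing to add, and there is no reason to hold assay slots for it. Donor disruption is something general predictors handle comparatively well.

I will therefore rank by SpliceAI as usual, inspect the predicted donor losses and nearby donor gains, and settle the final six by phenotype fit. Each construct will run beside its reference allele, and I will sequence the products to identify any skipping or cryptic donor use.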